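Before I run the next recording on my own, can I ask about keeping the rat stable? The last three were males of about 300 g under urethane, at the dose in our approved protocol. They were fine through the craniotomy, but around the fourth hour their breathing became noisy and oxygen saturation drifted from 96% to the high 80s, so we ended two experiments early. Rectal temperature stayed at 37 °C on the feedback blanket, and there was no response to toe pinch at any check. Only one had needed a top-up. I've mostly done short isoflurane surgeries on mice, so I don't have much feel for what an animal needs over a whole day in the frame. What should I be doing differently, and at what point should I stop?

The likeliest problem is airway secretions, which are common after hours of urethane. Ask your vet about tracheal cannulation and glycopyrrolate or atropine, with protocol approval and training before you work alone. Meanwhile, keep the neck straight and tongue forward, suction gently and supply humidified oxygen.

Improvement after suction points to obstruction. Slow, shallow breathing suggests excessive depth, so top up only when the animal is lightening. Give warmed saline, around 1 to 2 ml subcutaneously every two hours, lubricate the eyes and log vital signs every 15 minutes.

Unless your protocol is stricter, intervene below 94% and euthanize if saturation stays below 90% for five to ten minutes despite suction and oxygen. Stop immediately for gasping or persistent cyanosis. Ending those two experiments was right.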